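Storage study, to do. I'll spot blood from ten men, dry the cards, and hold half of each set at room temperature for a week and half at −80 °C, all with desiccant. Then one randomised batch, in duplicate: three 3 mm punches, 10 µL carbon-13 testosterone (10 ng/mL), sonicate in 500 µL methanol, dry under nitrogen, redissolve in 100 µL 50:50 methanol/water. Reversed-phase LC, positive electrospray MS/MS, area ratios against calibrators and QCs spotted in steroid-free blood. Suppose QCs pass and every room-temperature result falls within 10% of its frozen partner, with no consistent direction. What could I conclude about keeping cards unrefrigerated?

The method measures testosterone as a peak-area ratio to a carbon-13 standard, 100 pg per extract. The standard has practically the same chemistry and retention time as the native hormone, so it tracks losses during evaporation and redissolving, as well as changes in injection and ionisation. It is added after storage, so any testosterone that has degraded or become unextractable on the card will still show up as a lower ratio.

Methanol also extracts lipids and paper components, which could suppress or enhance the electrospray signal. To hide a storage loss, they would have to raise the native signal relative to the standard, only in the room-temperature cards, and by just enough to cancel the loss in all ten men. That is implausible. The two forms enter the source together and are affected equally, each pair shares the same blood and paper, and the calibrators and QCs are also blood spots. Running one randomised batch keeps instrument drift from favouring either condition. Matrix effects do not change the interpretation.

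Differences within 10%, going in both directions, are about what punching and analytical variation would produce on their own. A meaningful loss would pull most room-temperature results below their frozen partners, and ten pairs measured in duplicate should reveal that. I will report the mean paired percentage difference with its confidence interval, which would probably be roughly a few percent either side of zero.

I could conclude that testosterone in dried blood spots, at the concentrations found in these men, keeps for a week at room temperature with desiccant, with no meaningful change relative to −80 °C. Cards can be dried, bagged with desiccant and held or transported unrefrigerated for up to seven days at comparable temperatures before being frozen or assayed.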